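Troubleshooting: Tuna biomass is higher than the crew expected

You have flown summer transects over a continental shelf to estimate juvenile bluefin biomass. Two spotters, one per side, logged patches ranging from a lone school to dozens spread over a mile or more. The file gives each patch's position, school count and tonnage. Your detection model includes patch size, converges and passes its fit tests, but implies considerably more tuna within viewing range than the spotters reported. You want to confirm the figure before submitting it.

**Likely cause:** Patch records arise from quick judgements about which schools belong together. Tuna spread across the trackline may be entered partly by each spotter, while an equivalent spread several miles off gets one entry. The software interprets the shortage of small, distant patches as failed detection and compensates for tuna already in the file. Including patch size does not cure this.

**Check:** Set the model aside and plot total school count and total tonnage in one-mile bands, for each summer and overall. These quantities do not depend on how schools were bundled. Bootstrap by transect in case a few giant patches disguise a downward slope.

**Fix:** If both plots show a plateau, take its limit as the strip half-width w. Divide the tonnage inside by 2wL, with L the distance flown on effort, and make sure smaller widths give similar densities. If both slope downward, shrink the strip or fit detection to individual schools.

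**Limits:** A plateau suggests even detection, provided lines were placed independently of the tuna. Validation against true abundance is lacking, so submit a relative index.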